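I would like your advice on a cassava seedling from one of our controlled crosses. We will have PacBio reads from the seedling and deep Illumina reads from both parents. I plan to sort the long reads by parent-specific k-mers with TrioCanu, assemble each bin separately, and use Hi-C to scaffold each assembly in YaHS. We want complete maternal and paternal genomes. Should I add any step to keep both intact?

Your plan needs no extra step. Sequence can be lost when FALCON-Phase places haplotigs on primary contigs and trims their unaligned ends, and that workflow calls for a before-and-after retention check. Your haplotypes are separated as reads, and Hi-C serves only for scaffolding, so that placement and mincing never run.

Build the parent-specific k-mer sets, bin the reads, assemble and polish each bin, and scaffold the two separately. Do the ordinary completeness and switch-error assessment for a trio assembly, and go ahead as planned.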